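Dear student,

A measurement that can't see inside a group will describe it as one unusually large individual. At overexcitable fly synapses, small spontaneous voltage blips are taken as the response to one packet of transmitter. They run large, probably because several packets release together, so a researcher could wrongly conclude that the packets had grown.

Similarly, a clone of environmental DNA can contain two unrelated pieces. Short-read assembly hides the joins, and genes from different organisms appear to share one stretch of genome. The mechanisms differ, but both readers assume that they have one of something. Now consider your plan.

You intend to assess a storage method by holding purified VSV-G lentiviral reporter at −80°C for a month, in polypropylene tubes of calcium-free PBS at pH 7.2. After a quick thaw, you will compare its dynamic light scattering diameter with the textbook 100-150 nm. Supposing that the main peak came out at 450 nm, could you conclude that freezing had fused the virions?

Your peak is like the blip or the clone, with an unknown number of units behind it. Intact virions stuck together would give that diameter too, and you might abandon a good storage method. Happily, your units can be parted in the tube, which the cloned DNA's cannot.

This vector can self-aggregate near 400-500 nm when serum is scarce relative to virus, probably through its envelope glycans. Such clusters need not involve fusion, so your conclusion wouldn't follow. Measure an unfrozen aliquot in the same buffer. Then titrate serum up to 10% into both samples at several dilutions, below pH 7.4, with serum-only blanks. Reversible clusters should disperse towards 60-100 nm, whereas fused particles should stay large. Serum's own scattering can mimic improvement, so confirm that the signal survives a 0.2 µm filter. Attribute to freezing only what differs between the matched samples.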